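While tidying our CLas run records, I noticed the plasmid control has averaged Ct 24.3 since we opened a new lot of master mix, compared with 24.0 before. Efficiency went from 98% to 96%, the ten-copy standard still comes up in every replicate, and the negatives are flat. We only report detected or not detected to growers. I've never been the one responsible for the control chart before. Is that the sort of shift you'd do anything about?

No, I'd note the lot change on the chart and carry on. A shift of 0.3 cycles is ordinary between master mix lots, and 98% versus 96% efficiency is within the usual variation between standard curves. For detected or not detected reporting, what matters is that weak positives still amplify and negatives stay clean, and you've shown both. There's no reason to rerun samples or revisit reports.

For the record, write down the date, both lot numbers and a line such as, "Control mean moved from 24.0 to 24.3, efficiency 96%, ten-copy standard detected in all replicates, negatives clean, lot accepted." If your lab has a written acceptance procedure, use its limits and sign-off.

The usual way to run the chart is to take the mean and standard deviation from about 20 good runs, then draw warning lines at two standard deviations and action lines at three. About one point in 20 will cross a warning line by chance. A small lot shift can also put a long string of points on one side of the mean. If that happens here, recentre the chart once you have about 20 runs on the new lot and record why. Keep the fluorescence threshold setting consistent, because changing it can move Ct this much by itself.

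I would investigate if the control crossed an action line, moved by about a cycle or kept creeping later, or if efficiency left the 90 to 110% range. Start with a fresh plasmid aliquot, since dilute controls lose copies with storage and repeated thawing. Ten-copy dropouts or amplifying negatives would be reasons to hold that run's results and repeat it.

At the next lot change, save enough old mix to run both on one plate with the control, the ten-copy standard and a few weak positive extracts. That settles the question in a single run.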